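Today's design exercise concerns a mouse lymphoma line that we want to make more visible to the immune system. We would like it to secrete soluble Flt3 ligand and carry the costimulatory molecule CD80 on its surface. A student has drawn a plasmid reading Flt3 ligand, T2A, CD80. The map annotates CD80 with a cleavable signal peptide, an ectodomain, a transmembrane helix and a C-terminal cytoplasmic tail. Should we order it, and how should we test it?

Most people would order it as drawn and measure both products, and here they would be right.

When would I stop you? I would do so if the second protein were a type II membrane protein, such as 4-1BBL. Such a protein uses an uncleaved signal anchor and keeps its N-terminus in the cytosol. Placed after a secreted protein and 2A, it can all but disappear from the surface while the supernatant looks fine. The evidence is narrow and the mechanism unknown, but for that combination I would start with the membrane protein in front.

Now look at our map. CD80 has a cleavable signal peptide, its N-terminus ends up outside, and its tail stays inside. It is a type I protein, and it enters the endoplasmic reticulum the way a secreted protein does. The type II warning gives us no reason to rearrange it.

So we follow the routine. First, put a Kozak sequence before Flt3 ligand, retain its signal peptide and remove its stop codon. Second, continue in frame through T2A into CD80, keeping CD80's own signal peptide and ending with a stop. Sequence the finished insert.

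Third, transfect the lymphoma cells, with empty vector and single-gene plasmids as controls at the same total DNA mass. The empty vector matters because some lymphomas already express CD80.

Fourth, wait about two days, stain live cells for CD80 and measure Flt3 ligand in the medium by ELISA. We measure both with any two-gene construct, because one product never guarantees the other.

Fifth, check that they work. Test the cells for T-cell costimulation and the medium on Flt3-responsive cells, remembering that Flt3 ligand carries the 2A remnant. If either activity disappoints, use an immunoblot to look for uncleaved fusion.

The student can place the order this afternoon.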